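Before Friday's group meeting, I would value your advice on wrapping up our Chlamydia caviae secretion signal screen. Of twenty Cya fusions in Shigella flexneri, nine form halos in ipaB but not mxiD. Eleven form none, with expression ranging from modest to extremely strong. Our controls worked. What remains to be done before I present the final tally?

Your eleven blanks may hide genuine signals, so assay every one in liquid culture.

1. Fractionate exponential cultures of both strains, concentrating supernatants about 25-fold relative to pellets.
2. Blot for Cya, confirming that cAMP receptor protein stays inside and ipaB releases IpaD.
3. Compute (S/c)/(S/c + P), taking unsaturated supernatant and pellet bands as S and P, and their culture-volume loading ratio as c.
4. Add candidates showing a clear, ipaB-specific share, using known positives and negatives as guides.

Watch your strongest expressers, because a trace outside those cells does not demonstrate a signal.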